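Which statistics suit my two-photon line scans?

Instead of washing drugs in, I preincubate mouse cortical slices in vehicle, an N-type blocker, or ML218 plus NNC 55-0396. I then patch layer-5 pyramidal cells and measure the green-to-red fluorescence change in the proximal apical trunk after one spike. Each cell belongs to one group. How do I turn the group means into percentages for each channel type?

Best answer: The standard calculation is 1 − treated mean/vehicle mean, but it assumes that every group has the same dendritic spike. Your T-type cocktail can lower that spike, probably cutting entry through other channels too. N-type block can broaden it by depriving BK channels of their trigger, so calcium may even increase. Changing the microscope or statistical test removes neither problem.

Add dendritic voltage recordings to each group, matching the incubation and distance from the soma. Use a rig that can image a voltage dye at 20 kHz, and compare spike height and width in around 8–10 cells per group. Since staining differs between cells, height is best checked with an additional within-cell wash-in.

If calcium rises or the spike broadens early, add two groups pretreated with 1 μM iberiotoxin, one of which also gets the calcium blocker. Then 1 − (mean with both)/(mean with iberiotoxin) estimates the contribution during a broadened spike. If height falls, leave that share open and try an unrelated blocker.

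Reports on these effects conflict, so test them in your slices before ranking any channels.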